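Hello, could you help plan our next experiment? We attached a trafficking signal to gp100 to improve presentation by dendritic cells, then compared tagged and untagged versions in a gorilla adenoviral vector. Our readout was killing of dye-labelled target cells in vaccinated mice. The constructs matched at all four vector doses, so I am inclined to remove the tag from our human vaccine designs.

Keep the tag until you have tried weaker delivery. A potent adenovirus can mask an advantage throughout a titration, possibly because dilution leaves fewer transduced cells, each still making plenty of antigen.

Prime and boost mice with each construct as mRNA in lipid nanoparticles, starting at 1.5 µg and aiming for modest killing with untagged gp100. Also compare the vectors in donor-matched human dendritic cells, since mice may miss the benefit. Remove the tag if both comparisons exclude a useful gain. If it wins, test it in your final vaccine.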